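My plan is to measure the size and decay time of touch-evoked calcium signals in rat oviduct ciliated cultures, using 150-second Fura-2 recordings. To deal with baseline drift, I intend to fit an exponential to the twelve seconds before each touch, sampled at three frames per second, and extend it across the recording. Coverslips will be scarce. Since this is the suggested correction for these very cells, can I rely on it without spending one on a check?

Most people would lay the fitted curve over the baseline, see good agreement and carry on. But agreement over twelve seconds says little about the next 138. A small error in the rate grows with time and feeds straight into the decay measurement. The exponential is only the first correction to try, even in these cells, and a bad extrapolation can add error.

Nor can I safely skip the issue. The 340 and 380 nm signals can decline unequally, and a fixed baseline would then fold the drifting ratio into my response. This is what I need to do.

1. I will image a field for 150 seconds without touching it, at my normal exposure settings.
2. I will graph both channels and the ratio, before and after removing background. If that cures the drift, or leaves it trivial beside my weakest response, I can use a constant baseline.
3. If drift persists, I will run another 150 seconds with far fewer exposures. An improvement suggests bleaching or light damage. No change suggests leakage, redistribution or resting calcium that is really changing.
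4. I will fit D(t) = a·exp(−bt) to the whole-field ratio in the first 36 frames of the normally illuminated, untouched run, and see whether it predicts all the later frames. This is the deciding test. If it misses, I abandon extrapolation and pursue the source.
5. If it passes, I will fit each experiment's own 36 pre-touch frames and compute R(t)·D(0)/D(t) from the ratio R. I won't anchor the curve on the closing frames, because touched cells are generally still above rest then.
6. I will look for flat traces in nonresponding cells right to the end, and recalculate size and decay time at the upper and lower limits of b.

I am setting aside a coverslip for the check.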